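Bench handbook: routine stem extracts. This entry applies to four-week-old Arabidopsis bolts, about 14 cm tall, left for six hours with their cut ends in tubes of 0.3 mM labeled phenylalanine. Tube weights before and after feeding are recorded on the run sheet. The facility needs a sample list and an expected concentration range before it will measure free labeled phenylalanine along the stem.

All label enters through the lignifying base, which apparently captures much of it.

1. Rinse and assay 2 cm segments separately, because free label falls roughly 20–30-fold beyond the first, despite uniform endogenous pools.
2. Request standards spanning 0.2–100 nmol/g, because upper segments should hold only a few.
3. Treat tube losses as a ceiling on delivery. Subtracting guessed consumption greatly inflates upper pools, partly because feeding seems to hasten lignification.
4. Submit pilot extracts first, because this gradient is only a rough guide and may shift with conditions.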